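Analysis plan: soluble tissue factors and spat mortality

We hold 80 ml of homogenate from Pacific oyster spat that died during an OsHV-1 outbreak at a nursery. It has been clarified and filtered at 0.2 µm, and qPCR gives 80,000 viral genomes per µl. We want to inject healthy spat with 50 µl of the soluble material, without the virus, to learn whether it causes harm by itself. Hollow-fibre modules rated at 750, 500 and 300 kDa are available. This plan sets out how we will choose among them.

We will select the largest cutoff whose permeate causes no deaths beyond the seawater background. Our starting candidate is 500 kDa.

Virion diameter would suggest 750 kDa, but ratings are nominal, and such a membrane can pass roughly 5% of OsHV-1, including infectious particles. Our unfiltered dose is 4 million genomes, so each animal could still receive 200,000. That may kill susceptible spat about as effectively as the full dose, and we would wrongly blame soluble factors.

1. We will reserve some feed, then pass 10 ml through 750, 500 and 300 kDa in order, concentrating tenfold at each stage. Each permeate will be sampled before it goes onward.
2. Fractions will be restored to the starting volume with virus-free seawater, allowing for samples withdrawn.
3. We will run qPCR on every fraction. Log reduction is log10(feed concentration/permeate concentration), and dose is genomes per µl multiplied by 50 µl. Clearance will be judged by that remaining dose.
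4. Particles will be collected on 0.02 µm filters, stained with SYBR Gold and counted by epifluorescence. Counts of the same order as genome copies will argue against free DNA, although phages also stain.
5. We will compare survival of susceptible spat injected with each fraction, feed or seawater. Any qPCR-positive permeate will be treated as infectious until it passes this test.
6. If a permeate kills, we will refilter it or lower the cutoff and retest before attributing anything to soluble factors.

We will go no tighter than necessary, because smaller cutoffs probably remove more host protein. Evidence for 500 kDa is thin, and in a series that module receives already depleted feed. Any batch filtered directly from homogenate will therefore undergo steps 3 to 5 itself. Survival will be reported as no detectable infectivity under these conditions, since it cannot prove that virus is absent.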